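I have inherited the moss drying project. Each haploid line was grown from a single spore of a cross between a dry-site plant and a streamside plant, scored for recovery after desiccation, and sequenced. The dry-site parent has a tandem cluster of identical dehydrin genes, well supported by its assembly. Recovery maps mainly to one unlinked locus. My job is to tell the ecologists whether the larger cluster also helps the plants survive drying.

A tandem cluster can change length within one cross without any change in the surrounding markers. Lines with dry-site ancestry might therefore have few copies, hiding a real benefit from the map. I cannot tell whether that happened here until I count. For every scored line, I will divide deduplicated depth across the repeat unit by single-copy flanking depth and plot the result by haplotype. Then I will regress recovery on copies within each main-locus genotype, with confidence intervals, because extra copies might help in only one background.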